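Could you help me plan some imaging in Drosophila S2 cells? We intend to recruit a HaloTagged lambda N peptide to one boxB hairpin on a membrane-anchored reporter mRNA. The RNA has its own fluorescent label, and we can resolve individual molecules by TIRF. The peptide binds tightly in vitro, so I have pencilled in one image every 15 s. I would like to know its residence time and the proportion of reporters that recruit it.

Let a fast pilot set your interval. Tight binding does not guarantee long visits: in U-2 OS cells, tandem PP7 coat protein averages roughly 3.6 s on a single anchored loop. That figure cannot be assumed for lambda N in fly cells, but your schedule would miss most visits of similar length.

Begin with about 1 nM JFX-646 and 100 ms exposures. Make sure typical visits occupy several frames, and go faster otherwise. Split the traces into on and off states and measure the on-times, checking that the RNA outlasts each visit.

Next, vary laser power eightfold and test a boxB variant with roughly tenfold lower affinity. Dwell that falls with power calls for less light and is a lower bound. Dwell that ignores power but shortens on the variant approximates residence time.

Assess recruitment in separate movies, counting reporters with at least one qualifying colocalisation. The PP7 criterion is 8 s within a 5 min recording, so check it against your measured dwell and a hairpin-free control, which should score near zero. Never filter dwell data with it. Book the fast pilot first.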